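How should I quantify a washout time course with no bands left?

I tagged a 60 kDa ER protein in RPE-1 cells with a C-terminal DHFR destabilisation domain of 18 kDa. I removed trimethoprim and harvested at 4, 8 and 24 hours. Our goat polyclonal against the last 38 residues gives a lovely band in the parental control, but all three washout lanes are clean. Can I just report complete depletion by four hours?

You cannot yet, because none of your lanes shows that the antibody detects the fusion. Polyclonals against short tails can be dominated by very few epitopes. If binding depends on the free C terminus, attaching a tag can eliminate the whole signal, even with every native residue present and the protein denatured. Your cells could be full of fusion at all three times.

Here is how to find out.

1. Obtain an antibody against a region well away from the tag. An antibody against the tag is useful too, but cannot rule out surviving untagged protein.
2. Harvest parental and tagged cells both on trimethoprim and after washout. Tagged cells kept continuously on the drug are the essential sample you are missing.
3. Make replicate blots for the goat serum and the independent antibody. Look for a band around 78 kDa in that essential sample. Everything else depends on seeing it.
4. If only the independent antibody shows the band, your serum is blind to the fusion and is useful only for checking for native protein at 60 kDa. If the serum shows it too, carry on using it. If neither does, stop, because expression has not been established.
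5. Measure the fusion band within the linear range, normalise to loading, and calculate 1 − (washout signal / signal on trimethoprim) for each time.
6. Serially dilute the stabilised tagged lysate to learn the smallest fraction you can detect, and report blank lanes as below that limit. Diluting parental lysate tells you nothing about detecting the fusion.
7. Examine the lower part of the membrane. Cleavage can release a domain from degron control. A fragment that runs higher in tagged cells than in parental cells retains the tagged end, while an unshifted one may have escaped it.

This failure is documented, but only thinly, and neither its frequency nor its mechanism is established. Your degron may be working well. You can say so once you have watched a detectable fusion band fall.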